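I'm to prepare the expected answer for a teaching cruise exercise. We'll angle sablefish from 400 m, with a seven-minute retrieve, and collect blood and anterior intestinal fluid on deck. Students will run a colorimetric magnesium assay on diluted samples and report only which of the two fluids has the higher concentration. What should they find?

These fish will be towed through the sea just before their gut contents are sampled, and such a journey can mix outside water into an open cavity. In angled fish it probably does, adding NaCl to the anterior intestine and diluting its Mg²⁺. That would spoil an estimate of resting concentration.

To spoil a simple ranking, though, the incoming water would have to pull gut Mg²⁺ down to the plasma level. Seawater contains about 50 mM, resting intestinal fluid typically has more, and plasma has only a few millimolar even after stress. No mixture of the first two can approach the third.

I'll write that intestinal fluid will be much higher, and we'll sample on deck as planned.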